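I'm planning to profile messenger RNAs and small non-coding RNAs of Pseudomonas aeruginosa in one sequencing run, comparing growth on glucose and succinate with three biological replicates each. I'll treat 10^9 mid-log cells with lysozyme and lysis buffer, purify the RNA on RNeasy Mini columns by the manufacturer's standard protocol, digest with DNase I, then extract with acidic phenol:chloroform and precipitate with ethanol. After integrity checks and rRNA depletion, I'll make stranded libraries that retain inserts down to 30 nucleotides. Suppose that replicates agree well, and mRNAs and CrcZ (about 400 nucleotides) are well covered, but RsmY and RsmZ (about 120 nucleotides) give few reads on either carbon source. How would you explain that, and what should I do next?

The informative contrast is length: CrcZ at about 400 nucleotides survives, while two RNAs of about 120 are scarce. Standard RNeasy binding conditions, with roughly 35% ethanol, retain RNA efficiently above about 200 nucleotides and let much of the shorter material pass through. RsmY and RsmZ fall below that boundary. Later phenol extraction, precipitation and a 30-nucleotide library cutoff cannot restore what was discarded, and the loss would be reproducible while leaving rRNA integrity excellent.

Column saturation is a weaker explanation, since 10^9 cells should yield roughly 10 to 50 micrograms against a capacity of about 100. Incomplete lysis would reduce long and short RNAs together.

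Low expression also deserves consideration, because both RNAs rise with cell density. However, they are normally readily detectable in growing cultures with a functional GacS/GacA system. Their length alone would give only about threefold fewer fragments per molecule than CrcZ, whereas the column could plausibly cost tenfold or more.

The likeliest explanation is therefore loss at the RNeasy step, and these counts cannot establish low expression or an absence of carbon-source regulation. RNA should be re-extracted from fresh or reserved cells using hot acid phenol or TRIzol with precipitation, or a miRNeasy protocol with roughly 60% ethanol at binding. Before rebuilding the libraries, one culture should be split between the old and new methods and compared by northern blot or RT-qPCR for RsmY, RsmZ and 5S rRNA relative to CrcZ. Recovery of all three short RNAs would confirm the cause. The existing data remain usable for longer transcripts.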